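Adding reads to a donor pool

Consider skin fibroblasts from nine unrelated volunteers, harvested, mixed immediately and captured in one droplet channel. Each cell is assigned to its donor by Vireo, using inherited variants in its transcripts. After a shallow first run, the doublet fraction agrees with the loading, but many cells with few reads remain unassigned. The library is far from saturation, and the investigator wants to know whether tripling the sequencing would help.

More sequencing is a sensible remedy here. Extra depth can harm assignment when HTODemux or GMM-Demux processes abundant sample-tag counts and begins labelling single cells as doublets. This experiment identifies donors by genotype, so neither those counts nor those callers are involved. Additional transcript reads cover more informative variants and strengthen the evidence for each donor. Order the reads, merge both runs, recount alleles for each barcode and rerun Vireo. Review assignment probabilities and doublet calls as usual, then carry the confident singlets forward.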